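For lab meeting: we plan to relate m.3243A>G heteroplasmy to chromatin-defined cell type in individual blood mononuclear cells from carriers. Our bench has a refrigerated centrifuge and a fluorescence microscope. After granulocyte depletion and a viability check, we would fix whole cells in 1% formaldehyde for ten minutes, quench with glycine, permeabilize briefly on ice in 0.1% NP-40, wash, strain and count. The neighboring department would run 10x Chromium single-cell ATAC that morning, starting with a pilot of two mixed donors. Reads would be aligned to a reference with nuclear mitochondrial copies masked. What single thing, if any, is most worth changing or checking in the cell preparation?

Your preparation has to keep each cell's mitochondrial DNA with its own nucleus while letting transposase reach both. Fixing whole cells in 1% formaldehyde and permeabilizing briefly in mild NP-40 suits that purpose, whereas ordinary nuclear isolation would discard most mitochondria. Granulocyte depletion and the viability check limit the main sources of free DNA, straining removes clumps, and masking keeps real mitochondrial reads from being lost to their nuclear copies.

The most vulnerable assumption is that mitochondrial reads belong to the cell whose barcode they carry. Suppose permeabilized monocytes with a high mutant load leaked DNA into the suspension. T cells with little mutant DNA and fewer mitochondrial genomes could pick up enough to look heteroplasmic, flattening the very difference you want to measure. Viability before fixation would not reveal that leakage.

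However, you crosslink before adding detergent and wash afterward, which works directly against this mechanism. Your mixed pilot also gives you a readout: nuclear variants identify each donor and expose mixed doublets, while donor-specific mitochondrial variants reveal DNA acquired from the other donor once they share a suspension. That readout needs different mitochondrial haplotypes, which matters because carriers are often recruited through families. Staining mitochondria under your microscope would add little, since seeing retained organelles cannot tell you whose DNA ends up in a droplet.

Overfixation or insufficient permeabilization could instead leave weak chromatin profiles or too few reads at position 3243. The pilot will show both directly, through enrichment at transcription start sites and mitochondrial depth in each cell type, so there is no reason to titrate conditions beforehand.

I see little risk in the cell preparation and nothing worth changing. Go ahead with the pilot as planned, choosing its two donors from different maternal lines.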